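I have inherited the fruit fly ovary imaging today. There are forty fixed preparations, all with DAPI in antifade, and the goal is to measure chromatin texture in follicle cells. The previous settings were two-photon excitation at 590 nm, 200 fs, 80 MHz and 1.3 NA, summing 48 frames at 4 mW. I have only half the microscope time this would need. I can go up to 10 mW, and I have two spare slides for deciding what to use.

My first instinct is to cube the power ratio of 2.5, which gives about 16 times faster fading. With squared signal, that means 2.5 times the bleaching per image. But I have no grounds for applying a cubic law to a DNA stain. For mounted DAPI at this wavelength, a better starting point is a bleaching exponent b above 1 and no more than 2, with a signal exponent s around 1.7.

Fading should then be 2.5^b, or roughly 2.5–6 times faster. The dose at equal counts should be 2.5^(b−s), or about 0.5–1.3 times the present one. I will assume the high end, and allow for worse if signal saturates above about 7 mW. Even 6 mW should roughly halve my frames. The evidence behind these numbers is slight and the doses are only calculated, so I need to measure.

First, I will use the spare slides, because they have the DNA-bound dye and mountant that matter.

Second, I will plot signal per frame, S, against power at the specimen on log axes, fitting s below any bend. Then I will drop back to low power. If the signal recovers, the bend was saturation, and if it stays down, I bleached the field.

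Third, I will follow decays on untouched fields at 4, 6, 8 and 10 mW, corrected for laser drift. Each gives a rate per frame, k, taken from the initial slope if the curve is not exponential. Plotting log k against log power gives b.

Fourth, I will rank settings by k/S, which is what each photon costs me. For exponential decay, the loss over N frames is 1 − exp(−kN). I will take the quickest setting whose loss I can accept.

Finally, I will compare matched-count images for dimming, damage and altered texture. If I change wavelength, I will repeat everything and compare unnormalised curves. I will not reuse these values for live ovaries, another stain, another mountant or different pulses.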